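A cell biologist would naturally assume that two cell types are best compared in identical cultures. Yet the fibroblasts that sustain primary lung alveolar cells push stem-cell-derived ones away from their alveolar identity. Give both the same companions, and they seem less alike than they can be.

My other reading was on gait. Stability is calculated from the early rise of a curve showing how similar strides separate. That rise lasts longer for some foot pressure signals than for vertical force, so a fixed time window captures different things. Both methods standardise something for which the subjects have different needs.

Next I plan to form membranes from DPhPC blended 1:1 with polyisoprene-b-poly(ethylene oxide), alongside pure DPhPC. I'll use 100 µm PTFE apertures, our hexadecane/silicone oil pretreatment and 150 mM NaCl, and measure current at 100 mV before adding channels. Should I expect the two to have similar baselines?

I'd be carrying a lipid recipe over to a different material, which may fall outside the range where that recipe works. The oil is my equivalent of the fibroblasts or the window. I suspect the blend could show more current, and that I'd wrongly write off the polymer.

That direction comes from a relative. DPhPC hybrids with polybutadiene-b-poly(ethylene oxide) reportedly leak with hexadecane/silicone oil but seal with hexadecane alone, while pure DPhPC tolerates either. One qualitative report can't settle how my polymer behaves.

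I'll therefore make several membranes of each composition with each oil, checking capacitance and leak conductance. If only the blend with silicone leaks, I'll have an incompatibility. I shouldn't then need separate conditions, as the cells do: both membranes can have 4% v/v hexadecane in pentane, on silicone-free films.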